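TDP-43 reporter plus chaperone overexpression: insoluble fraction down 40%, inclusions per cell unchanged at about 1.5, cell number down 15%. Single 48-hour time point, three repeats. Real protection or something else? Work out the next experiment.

It's promising, but not yet protection. The chaperone could be shrinking inclusions, lowering reporter expression or killing the highest expressers.

I'd run an inducible reporter with chaperone, an inactive chaperone mutant and empty vector, each with and without induction, in three repeats.

- Image every few hours from induction to 72 hours with a death dye, comparing survival, inclusion area and inclusion brightness at matched reporter intensity.
- Blot total, soluble and insoluble TDP-43 at 24 and 48 hours, loading equal cell equivalents.

Protection predicts a lower insoluble share and better survival. Less total reporter suggests reduced expression or increased clearance, while bright cells dying suggests selection. Cell loss without induction means chaperone toxicity, so lower its dose.

First, check your existing images, since one or two large inclusions could shrink and dim without the count changing. For each cell, measure total inclusion area and mean inclusion intensity divided by that of the remaining cytoplasm. Cells without inclusions have no ratio, so report their frequency too.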